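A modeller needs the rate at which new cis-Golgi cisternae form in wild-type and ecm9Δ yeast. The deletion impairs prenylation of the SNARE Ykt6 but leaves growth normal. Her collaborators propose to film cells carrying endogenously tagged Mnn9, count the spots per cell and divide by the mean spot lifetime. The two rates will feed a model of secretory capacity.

Start from what produces a spot. At steady state, cisternae forming at rate J and remaining cis for time T number N = JT. The microscope detects only the fraction p carrying enough marker, so the expected count is pN. The estimated rate is therefore J × p × T/t, where t is the observed lifetime.

Both p and t depend on marker loading, and their errors need not cancel. Mnn9 is held in place by retrograde transport and is depleted from the ecm9Δ Golgi. Cisternae that never become visible would enter the model as reduced production. Shrinking the tag cannot restore loading. The strain may also be unobtainable, probably because tagging further weakens mannosylation.

The calculation thus requires a marker outside that pathway, which also excludes Anp1 and Vrg4. Begin with Yol107w-3×EGFP, which both strains tolerate. Its cis specificity is unproven, so compare it with Anp1 in wild type and Sec7 in both strains. Check that total and punctate fluorescence support comparable detection, then calculate J. Confirm that restoring ECM9 reverses any difference.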